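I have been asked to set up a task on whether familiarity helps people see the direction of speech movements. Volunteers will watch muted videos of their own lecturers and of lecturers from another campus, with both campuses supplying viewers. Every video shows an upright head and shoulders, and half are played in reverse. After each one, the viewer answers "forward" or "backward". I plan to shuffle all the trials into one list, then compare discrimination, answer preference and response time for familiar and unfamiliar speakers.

When upright and inverted talking faces share a random sequence, the upright ones attract more "forward" answers and slightly quicker responses, and neither difference is evident when each orientation has its own block. If I wanted to attribute such a gap to face processing, I would need a blocked control.

But all my speakers are upright. Orientation never changes, so I have no inversion gap to misread and nothing to block by orientation. An ordinary shuffle suits the job, and it spreads practice and fatigue over both kinds of speaker.

For each viewer and familiarity level, I will take H as the proportion of forward videos called "forward" and F as the proportion of reversed videos called "forward". With z as the inverse cumulative normal, sensitivity is d′ = z(H) − z(F) and the criterion is c = −[z(H) + z(F)]/2. I will compare d′, c and log response time across familiarity, and test each c against zero, with negative values meaning a preference for "forward". The single shuffled list stays.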